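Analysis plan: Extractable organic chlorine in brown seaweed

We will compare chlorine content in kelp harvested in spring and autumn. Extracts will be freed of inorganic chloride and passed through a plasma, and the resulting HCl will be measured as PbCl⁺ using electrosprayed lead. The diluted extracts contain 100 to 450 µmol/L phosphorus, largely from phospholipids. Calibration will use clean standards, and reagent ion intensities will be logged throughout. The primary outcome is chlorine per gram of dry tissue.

We will measure a fixed chlorine standard across this phosphorus range, express each response as a fraction of the clean response, and divide each extract's result by the matching fraction.

Reagent ion intensity will serve only as a diagnostic, since its decline exaggerates chlorine suppression by phosphorus about threefold. Lead is chloride-selective, consistent with its aqueous formation constants, and probably still ionizes HCl after conversion to PbH₂PO₄⁺. Normalizing to reagent ions could therefore create a false seasonal difference. Because this behavior is unverified in complex extracts, we will check spike recovery for both harvests.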